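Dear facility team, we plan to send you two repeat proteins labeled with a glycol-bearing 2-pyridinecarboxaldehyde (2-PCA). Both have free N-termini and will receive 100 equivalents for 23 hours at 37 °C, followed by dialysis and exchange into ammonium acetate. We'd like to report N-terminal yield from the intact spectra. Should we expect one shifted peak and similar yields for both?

Salt interference is the customary worry with these submissions, but your exchange into volatile buffer covers it.

Our concern is that the measurement assumes the preceding chemistry has only one outcome. A preparation can create additional species that land exactly where the desired one should. In a PCR assay for plant RNA splicing, unspliced template gives a peak at the spliced size, probably because its hairpins disrupt copying.

Your shifted peak could similarly include protein labeled elsewhere, making the reported yield too high. We can't promise one peak or matching yields. Selectivity, conversion and stability vary with the protein and reagent together, and 2-PCAs can leave dialysis-resistant adducts on groups that are neither terminal nor lysine.

Please send a pilot screen first, with each protein treated separately with two 2-PCAs and a triazolecarbaldehyde. Include aliquots from before and after 24 hours of cold dialysis. We'll look for multiple additions and masses 18 Da above the expected product, which can accompany off-target labeling. If extra labels persist, we'll map the singly labeled form too. Then send samples kept under dialysis for your intended storage period, and choose each protein's reagent by the correctly placed single label that remains.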